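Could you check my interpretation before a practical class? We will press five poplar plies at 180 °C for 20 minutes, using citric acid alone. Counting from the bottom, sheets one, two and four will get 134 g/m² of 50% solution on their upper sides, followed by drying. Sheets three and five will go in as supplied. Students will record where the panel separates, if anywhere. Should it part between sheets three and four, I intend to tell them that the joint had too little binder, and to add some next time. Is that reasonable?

Yes, that would be the right reading. The joint between sheets three and four consists of the bare top of one sheet and the bare underside of the next. It receives no acid, and untreated veneers don't bond under this pressing.

Adding binder would be the wrong response at a joint where two equally treated faces met. In poplar bonded with citric acid alone, those joints delaminate severely, although the evidence is only a brief observation. Your stack contains no such joint, so the ordinary explanation applies.

For the next panel, spray the upper side of sheet three with about 134 g/m² of the 50% solution, just like sheets one, two and four. Mark the sprayed sides and dry the veneers at 60 °C for 6 hours. Stack them with the marks upward and the grain parallel, leaving sheet five bare on top. Use the same pressing, then have the students inspect all four joints and test dry shear. Go ahead with your explanation, and supply the missing coat.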